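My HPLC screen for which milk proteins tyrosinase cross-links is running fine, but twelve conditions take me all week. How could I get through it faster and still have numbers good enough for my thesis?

I'd run all twelve reactions in parallel, screen them by SDS-PAGE, and save replicated HPLC for the conditions that matter. I'm assuming you currently prepare them separately and measure loss of each monomer peak.

1. Aliquot and freeze one batch of milk, and use one enzyme lot with its activity checked each reaction day.
2. Run 200 to 500 µL reactions together in 2 mL tubes or a deep-well plate. Keep volumes and shaking identical, with plenty of headspace, because tyrosinase needs oxygen. Include an enzyme-free control for each pH, temperature or milk pretreatment.
3. Choose one time point from your existing data, ideally where the most reactive protein is about half gone, since differences show best there.
4. Stagger starts and stops by 30 seconds. Quench one portion in your denaturing, reducing HPLC buffer and freeze it, checking once that peak areas hold. Heat another in reducing SDS sample buffer, kept separate because guanidine precipitates SDS.
5. Compare everything on one or two gels, then take the three or four informative conditions through HPLC, using independent reactions on three days. These are worth more than repeat injections.

If you need numbers for all twelve, skip the gels and use the autosampler overnight. At 45 minutes per injection, twelve samples plus six controls and standards take under 14 hours, so triplicates fit into three nights. Randomise the order, cool the tray and repeat a control throughout to catch drift.

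If instrument time is the bottleneck, trim the empty parts of the gradient or try a shorter, wide-pore core-shell column. Compare a few samples by both methods first, as the caseins easily lose resolution. With only a few weeks of screening left, I'd keep the current method.

Report the percentage of each monomer remaining against its matched control, with the mean and standard deviation. Keep one gel for the thesis either way, because it shows that the missing monomer became polymer.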